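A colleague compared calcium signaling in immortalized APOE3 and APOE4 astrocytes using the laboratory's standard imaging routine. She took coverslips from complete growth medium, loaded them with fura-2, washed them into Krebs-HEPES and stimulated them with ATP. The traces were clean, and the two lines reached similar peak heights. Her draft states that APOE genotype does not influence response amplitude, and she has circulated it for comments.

The conclusion holds only for serum-free saline. Losing serum for even a few minutes can raise the normally smaller APOE3 response until it matches APOE4, hiding a difference of more than twofold. She should repeat the recordings with 10% fetal bovine serum in the washes, the 20-30 minute rest, the bath and the ATP. Because this behavior is established in only one pair of lines, she should also run a separate five-minute withdrawal group and check that five minutes of restored serum lowers APOE3 peaks again.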